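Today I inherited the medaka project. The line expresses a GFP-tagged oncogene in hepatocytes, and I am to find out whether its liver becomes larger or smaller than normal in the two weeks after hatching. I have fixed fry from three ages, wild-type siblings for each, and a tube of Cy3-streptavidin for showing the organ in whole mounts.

Ordinarily I would trace one stain in everyone, but this stain depends on hepatocyte biotin. It could vanish in my transgenics alone, as happens in zebrafish overexpressing UHRF1, and I would mistake that for lost tissue. I cannot assume medaka behave alike, so I will photograph both colors throughout. At an age when transgenic livers show both, I will outline each color independently. If the area ratios sit tightly around one, I will use GFP for transgenics and streptavidin for siblings, checking some older livers anatomically. Otherwise, I will cut sections.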